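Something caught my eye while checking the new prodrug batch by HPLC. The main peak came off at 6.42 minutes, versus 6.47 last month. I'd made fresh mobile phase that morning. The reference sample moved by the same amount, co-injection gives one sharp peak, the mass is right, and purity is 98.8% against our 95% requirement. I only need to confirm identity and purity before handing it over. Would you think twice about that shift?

No, I wouldn't. A shift of 0.05 minutes is under 1%, which is ordinary with fresh mobile phase, and the reference moved with it. The single peak on co-injection and the correct mass confirm identity, and 98.8% comfortably meets your requirement. Note the fresh mobile phase in the batch record and hand it over.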